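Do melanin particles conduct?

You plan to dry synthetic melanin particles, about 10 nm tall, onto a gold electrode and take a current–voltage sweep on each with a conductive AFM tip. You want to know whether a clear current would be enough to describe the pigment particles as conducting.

A quick yes could mislabel an insulator. Below roughly 20 nm of tip height, well beyond tunnelling, some setups show current on insulators and conductors alike. Labs differ, and your limit may be much lower, so sweep a 10 nm insulator and a conducting reference with the same tip, force and substrate. Confirm the tip on bare gold before and after, and note its height for every sweep. Credit the melanin only at heights where the insulator reads as noise and the conductor reads high. Otherwise, report the measurement as inconclusive.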